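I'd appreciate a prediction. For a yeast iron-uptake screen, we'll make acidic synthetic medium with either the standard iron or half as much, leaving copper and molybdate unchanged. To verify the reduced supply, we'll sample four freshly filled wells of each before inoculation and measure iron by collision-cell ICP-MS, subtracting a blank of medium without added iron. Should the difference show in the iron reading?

Iron carried in by the other ingredients would be the common concern, but your medium blank accounts for it.

Verifying a nutrient shortage by measuring that nutrient can fail when the sample regulates its own composition. Well-fed yeast with impaired uptake can show ordinary iron levels and raised molybdenum, perhaps because they buffer only what they need. That takes living cells, though, and you're sampling before any go in. Nothing in those wells can make up for iron you left out.

So expect the reduced medium to read half the standard, within pipetting and instrument error. Acidify the samples as usual, measure iron, subtract the blank and compare the two means with your recipe.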